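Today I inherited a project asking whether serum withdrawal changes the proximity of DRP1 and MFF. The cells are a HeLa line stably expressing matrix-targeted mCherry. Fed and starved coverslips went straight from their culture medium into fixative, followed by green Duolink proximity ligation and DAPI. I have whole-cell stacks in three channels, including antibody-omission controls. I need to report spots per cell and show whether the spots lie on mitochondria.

Do I need separate coverslips for counting? That matters when live cells are loaded with MitoTracker Red CM-H2XRos, which can reduce proximity ligation spots. Here the red signal comes from mCherry that the cells make themselves, and no dye was loaded, so that source of loss is absent. I will take both readouts from the stacks I have. I will count spots in maximum projections with one threshold set from the controls, divide by nuclei, and judge overlap in single planes. The mCherry channel will also give me mitochondrial content per cell.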